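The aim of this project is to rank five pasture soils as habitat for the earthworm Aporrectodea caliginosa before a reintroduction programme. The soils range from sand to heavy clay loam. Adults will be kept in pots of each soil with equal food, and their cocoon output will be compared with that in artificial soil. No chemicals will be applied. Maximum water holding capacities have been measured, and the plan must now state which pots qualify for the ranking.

Only pots held at a common matric potential will enter the analysis. Wetting everything to 40–60% of capacity, as suits artificial soil, could rank soils by drought, since fine soil may remain around −1,600 hPa at the top of that range. We will determine retention curves, read off each soil's water content at −40 hPa (pF 1.6), and maintain it by weighing, allowing roughly 65–80% of capacity. Tensiometers in worm-free pots will verify suction after two days. This target is borrowed from limited experience with Eisenia fetida, so a pilot will check that our species breeds well at it.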